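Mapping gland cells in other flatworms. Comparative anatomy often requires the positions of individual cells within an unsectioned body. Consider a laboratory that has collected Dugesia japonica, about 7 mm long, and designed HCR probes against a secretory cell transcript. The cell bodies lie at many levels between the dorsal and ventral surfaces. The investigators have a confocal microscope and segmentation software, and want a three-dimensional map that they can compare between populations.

A buried cell can be mapped only if reagents reach it and its signal is strong enough to outline. Proteinase K, the customary choice from conventional in situ hybridization, improves access but does little for HCR brightness. SDS helps with neither. The best starting point is DEEP-Clear S1, a depigmentation solution of THEED, Triton X-100 and urea. In small Schmidtea it markedly improves both properties, even after bleaching, and digestion adds nothing to it. Its mechanism is unproven.

1. Fix in paraformaldehyde, reduce and store in methanol. Rehydrate, then bleach with formamide and peroxide.
2. Treat with S1 at 37°C for 30 minutes, and rinse in SSCT (5× SSC, 0.1% Triton X-100).
3. At 37°C, prehybridize for 30 minutes and hybridize for two hours with 10 nM probes.
4. Give four half-hour washes in HCR wash buffer at about 23°C. Washing at 37°C leaves only about a third as much signal.
5. Rinse in SSCT, equilibrate in amplification buffer and incubate overnight at room temperature with each hairpin at 60 nM.
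6. Wash for more than an hour in SSCT. Post-fix for ten minutes in 4% paraformaldehyde, quench for ten in 0.125 M glycine and wash again.
7. Use ProLong Glass for long acquisitions, or 80% glycerol for slightly more signal. Scale S4 must be avoided because it wipes out the fluorescence.

The evidence comes from one laboratory and one species. For these larger Dugesia, process digested and untreated animals beside the S1 group. Keep imaging settings constant, plot intensity per cell against depth and inspect individual deep planes, since a maximum projection can disguise a dark interior. Confirm automated counts by hand at the greatest depth needed. Because cool washes are less stringent, include both a no-probe sample and a biological negative, such as tissue known to lack the transcript.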